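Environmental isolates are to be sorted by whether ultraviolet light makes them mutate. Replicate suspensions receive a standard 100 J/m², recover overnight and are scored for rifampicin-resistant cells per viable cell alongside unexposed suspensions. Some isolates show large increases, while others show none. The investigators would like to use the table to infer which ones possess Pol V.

Start with N cells. At dose D, let S(D) be the fraction surviving and m(D) the chance that a survivor acquires resistance. About N × S(D) × m(D) new mutants then seed the overnight culture.

Raising D may increase m, but it can shrink S by orders of magnitude. Once the product falls well below one, most cultures contain no induced mutant, although they still grow dense. A flat result can thus come from either small m or small S, and replication cannot separate them. Owning several Pol V operons does not ensure a large S.

The remedy is to raise S by lowering D. Expose matched portions of independent cultures to 0, 2, 5, 10, 20 and 100 J/m², and determine S before regrowth. After a night in the dark, compute:

Induction(D) = median mutant frequency at D ÷ median mutant frequency at zero.

Interpret a negative only when it extends to low doses with good survival. This mechanism is plausible but unproven, and no optimum is established, so plot both survival and induction for each isolate.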